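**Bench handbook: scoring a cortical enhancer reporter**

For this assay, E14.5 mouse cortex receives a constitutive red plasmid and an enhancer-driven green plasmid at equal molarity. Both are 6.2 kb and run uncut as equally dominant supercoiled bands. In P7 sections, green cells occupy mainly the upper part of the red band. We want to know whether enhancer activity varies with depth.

Delivery can produce this pattern when one plasmid is larger or more relaxed and so favors later-born, superficial neurons. These plasmids share length and supercoiling, so the standard analysis applies.

1. Select somata by red fluorescence, so that enhancer activity does not determine inclusion.
2. Divide background-subtracted green by background-subtracted red, because uptake varies between cells.
3. Relate that ratio to pial distance within each brain, using animals as replicates because electroporations differ.
4. Read a consistently higher superficial ratio as greater enhancer activity, since both plasmids should reach the same cohorts.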